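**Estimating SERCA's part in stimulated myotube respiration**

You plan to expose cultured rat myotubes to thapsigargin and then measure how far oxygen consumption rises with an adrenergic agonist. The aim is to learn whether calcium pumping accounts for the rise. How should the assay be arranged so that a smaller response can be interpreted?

**Possible trap.** A smaller rise can reflect a higher start. Thapsigargin has this effect in primary mouse UCP1-knockout brown adipocytes, where resting respiration increases but the isoproterenol peak is maintained. The same behavior isn't established for myotubes, and dosing before the run prevents you from watching for it.

**Procedure.** Take resting readings first. Inject thapsigargin or vehicle, measure for one hour, and add the agonist. Compute the response twice, as peak minus initial rate and as peak minus the rate just before stimulation. Check for a respiratory ceiling with FCCP in parallel wells.

**Verification.** An unchanged peak could hide offsetting gains and losses. Test 72-hour SERCA2 knockdown and, separately, one hour of 20 μM BAPTA-AM, checking expression and calcium buffering. Interpret them together, especially as muscle cells also express SERCA1.

**Action.** If the baseline is stable, keep your usual calculation. If the peak drops, exclude toxicity and confirm independently. If only the baseline moves upward, report both values and withhold judgment until knockdown and chelation are complete.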